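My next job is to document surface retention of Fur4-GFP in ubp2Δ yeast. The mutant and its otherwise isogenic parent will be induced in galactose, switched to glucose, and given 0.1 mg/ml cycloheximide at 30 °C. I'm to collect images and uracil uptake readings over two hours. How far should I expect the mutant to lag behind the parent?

Strain background would be the obvious concern, but the pair is isogenic.

What bothers me is that I'd be looking for a phenotype only in drugged cells. If a treatment disables the route by which two strains differ, the difference vanishes, however real it is in untreated cells.

Retention can mean leaving slowly or coming back often, and in ubp2Δ it appears to mean coming back. Cycloheximide is known to prevent detectable Fur4 recycling in vps37Δ, though nobody knows how, and ubp2Δ cells clear Fur4 normally in it. So I should expect essentially no lag. With only that result, I'd wrongly write that Ubp2 has no bearing on retention.

To see retention I have to omit the drug, and to interpret it I can use the drug's recycling block on purpose. After 20 minutes of glucose shutoff, I'll split each strain between 40 µg/ml uracil, which allows recycling, and cycloheximide. For the drug cultures, I'll plot the percentage of initial uptake on a log scale and compare slopes as internalization rates. Since the triggers differ, I'll also check that Fur4 is ubiquitinated normally at the surface. I expect a lag with uracil and matching slopes with cycloheximide, which together would point to increased recycling.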